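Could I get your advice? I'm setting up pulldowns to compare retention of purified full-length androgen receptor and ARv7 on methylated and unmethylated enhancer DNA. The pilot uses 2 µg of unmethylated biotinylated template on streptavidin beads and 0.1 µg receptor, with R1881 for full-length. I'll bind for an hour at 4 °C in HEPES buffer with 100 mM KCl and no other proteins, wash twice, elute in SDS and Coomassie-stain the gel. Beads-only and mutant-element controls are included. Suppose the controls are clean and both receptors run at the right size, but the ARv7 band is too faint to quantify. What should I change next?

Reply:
A faint ARv7 band could mean weak binding, loss during handling or too little protein for the stain, so it helps to start with the amounts. Your 0.1 µg is roughly one picomole of full-length receptor and somewhat more of ARv7. If the template is a few hundred base pairs, 2 µg supplies around ten picomoles. More DNA is therefore unlikely to be the main remedy.

Could ARv7 be missing something it needs? It lacks the ligand-binding domain, so R1881 would not help, but it keeps both zinc fingers and can bind response elements without hormone. It may dissociate faster than full-length receptor, yet 100 mM KCl and two washes are already mild, and a real difference in retention is part of what you want to measure. Dilute protein without carrier can also stick to plastic. That could cost you some material, but even eliminating the loss would leave a low ceiling.

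That ceiling is the strongest explanation. Complete recovery would put only 100 ng in the lane, and a respectable recovery of ten to twenty percent would give 10 to 20 ng, around or below what Coomassie can usefully quantify. ARv7 also has only about two thirds the mass per molecule, so equal occupancy gives a weaker band. If methylation reduces binding, you will need to measure still less. Adding much more receptor would brighten the bands, but risks filling the sites and compressing the differences you care about.

I would keep the binding reaction unchanged and switch the readout to a quantitative fluorescent western blot. Use an antibody against the shared N-terminal domain, since one directed at the full-length C-terminus will miss ARv7. Run a dilution series of each receptor's input on the same blot and express retention as a fraction of its own input, which establishes linearity and allows for unequal transfer. With clean controls and correctly sized bands, I think it very likely that detection is what is holding you back.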